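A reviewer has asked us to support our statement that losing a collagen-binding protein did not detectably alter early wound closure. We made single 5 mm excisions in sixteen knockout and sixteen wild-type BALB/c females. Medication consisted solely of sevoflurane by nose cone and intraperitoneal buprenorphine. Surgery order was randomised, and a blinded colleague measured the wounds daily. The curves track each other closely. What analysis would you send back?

A standard two-group analysis of your existing data will do. I would hesitate if the wound site had been injected with bupivacaine, which can slow early healing and hide a genotype effect even when every mouse receives it. Published experience there is mixed, and anyone using it should check with saline arms. Your animals received an inhaled anaesthetic and a systemic opioid, with no local anaesthetic, so there is no reason to repeat the work on that account.

1. Convert each mouse's measurements to f(t), the proportion of the original wound still open on day t.
2. Add up [f(t) + f(t+1)]/2 across the five intervals from day 0 to day 5.
3. Compare these totals between genotypes with Welch's t-test, and give the mean difference and its 95% confidence interval.
4. Plot the individual values beside the full curves, and list closure day as a secondary outcome.

Provided the interval spans zero and excludes a delay large enough to matter, keep your statement. Specify that it concerns BALB/c females, and describe the drug regimen in the methods.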